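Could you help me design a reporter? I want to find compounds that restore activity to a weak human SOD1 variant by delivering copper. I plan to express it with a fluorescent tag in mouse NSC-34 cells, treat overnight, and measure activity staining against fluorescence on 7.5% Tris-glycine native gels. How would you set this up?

Your readout assigns a signal by location, in a mixture containing a close relative. Whatever shares that location gets added in. In magnetic resonance spectra of mouse spinal cord, for instance, the peak conventionally called myo-inositol is probably mostly glycine.

Your relative is mouse SOD1. If it overlaps the reporter, a compound that activates the host enzyme could pass for a rescue.

On your gels, SOD1-EGFP does run too near mouse SOD1 to measure accurately, so build the reporter with tdTomato and leave EGFP for imaging and denaturing blots. Pool and replate the cells six hours after transfection. Before scoring compounds, confirm that untransfected cells and an inactive G85R fusion give no clearing at the reporter's positions.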